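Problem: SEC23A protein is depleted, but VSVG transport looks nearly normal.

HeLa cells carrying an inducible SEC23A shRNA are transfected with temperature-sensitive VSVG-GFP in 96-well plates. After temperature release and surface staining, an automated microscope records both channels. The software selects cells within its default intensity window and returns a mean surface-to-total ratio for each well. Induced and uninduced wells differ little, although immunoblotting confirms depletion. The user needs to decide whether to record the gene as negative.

A partial loss of export capacity shows mainly in cells carrying the most cargo, probably because SEC23B suffices for lighter loads. Inhibition may be around 10% in ordinary cells and 30% in bright ones, although these figures have limited support. Intensity windows and well means can both bury it.

1. Remove the upper intensity limit. Retain healthy GFP-positive cells, including surface-negative ones, and reimage if pixels are saturated.
2. If surface signal plateaus, titrate the antibody instead of excluding those cells.
3. Compute surface/total per cell after background subtraction.
4. Fix shared boundaries within each replicate, starting with the brightest 20% of uninduced cells as high and splitting the others into low and medium. Collect at least 50 to 100 cells per class and condition.
5. Report 100 × (1 − R) for every class, where R is the induced median divided by the uninduced median. Make high-class log R against zero, across independent replicates, the primary test.

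Verify that the transport curves separate as expression rises. If bright cells are scarce, acquire more fields or raise expression before recording a negative.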